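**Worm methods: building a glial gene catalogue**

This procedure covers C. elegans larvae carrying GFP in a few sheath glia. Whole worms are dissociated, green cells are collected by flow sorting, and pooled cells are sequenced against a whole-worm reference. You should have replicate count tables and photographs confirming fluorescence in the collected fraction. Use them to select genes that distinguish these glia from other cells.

1. **Look up where each top hit is normally expressed.** Gut granules autofluoresce, so intestinal material may enter the gate and look convincing in photographs. Treat a cluster of intestinal proteases as suspect, together with genes that covary with it.
2. **Do not dismiss a small impurity.** A tissue-exclusive gene shows enrichment near (s·x + b)/(r·x + b), where s and r are the tissue's shares of sorted and reference RNA, x is expression within it, and b is the pseudocount. Abundant transcripts approach s/r while scarce ones stay near one. Any overrepresented tissue can therefore overtake modest glial genes. How often this happens in worms is uncertain, so check whether intestinal ratios exceed one.
3. **Find established sheath-specific genes and search at least that far down.** A fixed top-twenty cutoff could miss the useful candidates.
4. **Pass unlabelled worms through the same preparation and gate.** Their positive rate divided by the reporter strain's estimates the autofluorescent fraction. Narrow the gate if it is substantial.
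5. **Localize candidate transcripts in intact worms.** Remeasuring sorted RNA cannot reveal which tissue supplied them.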